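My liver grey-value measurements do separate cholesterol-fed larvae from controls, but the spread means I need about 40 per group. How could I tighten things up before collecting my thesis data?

My best bet is to fast both groups for about 48 hours before imaging, if you don't already. Some cholesterol-fed livers stay clear through the first day without food, widening your spread, but nearly all are dark after two. Timing may vary by strain, so image the same larvae at 0, 24 and 48 hours, check that controls stay clear and report the fast you choose.

For the remaining spread, remount and image ten larvae three times each. If repeats vary nearly as much as different fish, concentrate on steps 1 to 3. Otherwise, go to 4 and 5.

1. Mount every larva left side up with the eyes superimposed, since roll changes the tissue in the light path. Agarose grooves help.
2. Warm up the lamp, lock exposure, gain and condenser settings, and avoid saturation. Convert to optical density, the log10 of nearby background intensity divided by liver intensity.
3. Take the median from a consistently placed liver region, blind to group, avoiding pigment, gut and swim bladder.
4. Match density, ration, time of last meal and imaging time. Unequal feeding is probably another large biological source of spread.
5. Split each clutch across both diets and include clutch and tank in the analysis. Record body length too, but adjust for it cautiously because diet can affect growth.

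Cutting the standard deviation by 30% roughly halves the number needed, so pilot the changes once before fixing your protocol. If the spread persists, try Oil Red O or accept 40, which is reasonable for a feeding study. Either way, spread them over several tanks per diet.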